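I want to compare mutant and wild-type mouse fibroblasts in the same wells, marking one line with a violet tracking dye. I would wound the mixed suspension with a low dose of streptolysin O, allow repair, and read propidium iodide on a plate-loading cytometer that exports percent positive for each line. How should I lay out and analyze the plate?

Devote the columns to a dose series, with no toxin and three or four titrated concentrations, because a lone low dose can miss a genotype difference. Use separate plates for one and five minutes of repair. Swap the tracking label between lines, and include calcium-free wells with at least one nonsaturating dose. Match wounding and untreated baselines before you interpret repair.

Save the raw files as well as the exported percentages. Sharing a well equalizes handling, but a threshold between the dim and bright peaks still calls a right-shifted dim population repaired. Those cells, like ones with intermediate staining, have presumably resealed only in part.

Separate the lines by their label, aiming for at least 10,000 cells each, and overlay each on its own toxin-free histogram. Results with this assay differ among labs, so check yours by exporting two scores, one cut at the valley and one at the toxin-free population's upper edge. If shifted cells sit under the valley threshold, try the edge threshold first, and make it your default if it uncovers the same missed difference on repeat plates.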